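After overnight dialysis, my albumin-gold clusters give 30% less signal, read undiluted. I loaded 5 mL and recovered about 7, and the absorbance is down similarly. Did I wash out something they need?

Almost certainly not, because dilution accounts for the whole drop. Going from 5 to 7 mL leaves 71% of the starting concentration, and your absorbance fell in step, so the clusters are as bright as before. Albumin normally draws water into the bag by osmosis.

To confirm, multiply your new signal by 1.4 and compare it with the original. If they agree and the emission peak is in about the same place, you've recovered essentially everything.

What you do next depends on the concentration you need:

1. If you normally dilute the stock, use it as it is and take 1.4 times the volume. This is what I'd do.
2. If you need the original strength, bring it back to 5 mL in a 10 kDa centrifugal concentrator, accepting a small loss on the membrane.
3. For long storage, freeze-dry it and redissolve in the volume you want, testing a small portion first.

Next time, leave slack in the tubing for swelling and weigh the sample before and after to get an accurate dilution factor. When comparing batches, dilute to an absorbance of about 0.1 or less at the excitation wavelength, since inner filter effects in concentrated samples can hide real differences.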